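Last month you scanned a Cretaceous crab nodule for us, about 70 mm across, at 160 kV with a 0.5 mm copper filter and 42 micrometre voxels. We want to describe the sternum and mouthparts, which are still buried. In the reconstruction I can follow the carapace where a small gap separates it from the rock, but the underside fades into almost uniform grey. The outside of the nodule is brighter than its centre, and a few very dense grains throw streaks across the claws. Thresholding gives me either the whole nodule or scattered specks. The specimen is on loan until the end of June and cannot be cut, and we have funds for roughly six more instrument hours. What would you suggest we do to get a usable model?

I'd try one cleaner scan, then segment by hand. The cuticle and matrix probably attenuate almost equally, so thresholding will keep failing. The bright rim is beam hardening, and the streaks are probably from pyrite.

1. First, have us reconstruct the existing projections with beam hardening correction and metal artefact reduction, which needs no instrument time. Bin a copy to 84 micrometres. If the sternum appears faintly, a longer scan should help.

2. Spend one hour on trials, comparing about 200 kV through 1 to 2 mm of copper with 140 kV through 1 mm. The first reduces streaks, while the second may retain more contrast. Tilt the nodule so that streaks miss the mouthparts.

3. If either shows the underside, spend about four hours on that setting, with roughly 3,000 projections and frame averaging. Keep the voxel size, since you need signal more than resolution, and reserve the last hour.

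4. Denoise gently, trace every fifth to tenth slice in 3D Slicer or Dragonfly, and interpolate. Work inwards from the leg bases, marking any inferred surfaces.

If neither trial shows anything, save the money for synchrotron phase contrast or neutron tomography. Enquire now about rapid access and a loan extension, and get the lender's consent, particularly as neutrons can leave the specimen temporarily radioactive.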